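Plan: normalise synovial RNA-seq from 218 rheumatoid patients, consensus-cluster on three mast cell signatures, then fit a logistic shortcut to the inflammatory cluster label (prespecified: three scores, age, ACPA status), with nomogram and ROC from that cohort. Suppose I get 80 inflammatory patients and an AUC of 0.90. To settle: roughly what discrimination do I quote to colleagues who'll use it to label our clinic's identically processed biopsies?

An AUC measured in the fitting cohort is optimistic, so the first question is by how much. With 80 inflammatory patients, 138 others and five prespecified predictors, there are 16 events per predictor and no variable selection. For a signal this strong, optimism should be roughly 0.01 to 0.02, too little to change the model's usefulness.

The label also deserves scrutiny, because the same three signatures define the clusters and then predict them. That circularity would undermine a claim to have validated a biological subtype or predicted treatment response. Here, however, the job is to reproduce the cluster label, so using its ingredients is legitimate, and the same relationship will hold in new biopsies.

Finally, handling can alter the scores. Biopsy sampling changes the proportion of mast cell-containing sublining, while preservation delay, extraction and library chemistry affect which transcripts are recovered. Identical processing means that these effects should already be represented in the cohort's performance. Age is unaffected, and ACPA status should transfer given the same assay and cutoff. Normalisation and scoring can make one sample's values depend on the others analysed with it, so identical processing should include the cohort's fixed reference and scaling. Even a uniform score shift would mainly disturb calibration and the decision threshold, leaving the ranking, and hence the AUC, intact.

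The figure to quote is an AUC of about 0.88 to 0.89, with a rough 95% interval of 0.84 to 0.93, for reproducing the inflammatory cluster label in similar, identically processed patients. A bootstrap optimism correction will supply the exact figure and should land close to this. It should be described as an internal estimate of discrimination for that label.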